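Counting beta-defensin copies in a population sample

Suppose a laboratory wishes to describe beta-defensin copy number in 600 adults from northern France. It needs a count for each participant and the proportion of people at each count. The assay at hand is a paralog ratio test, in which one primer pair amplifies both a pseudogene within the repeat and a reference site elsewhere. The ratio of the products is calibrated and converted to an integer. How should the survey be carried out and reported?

A paralog ratio test (PRT) counts only the copies that amplify. When a primer-site variant silences one, the sample reads exactly one too low, passes the confidence filter, and gives the same answer in duplicate. For the pseudogene-based beta-defensin test in Europeans, this affects roughly a tenth of calls, and it is more frequent at high counts. Rejected calls also concentrate at high counts, which further distorts the proportions.

Exact counts therefore require several markers. Multiplex ligation-dependent probe amplification (MLPA) recovers the missed copy, at a greater cost in money, time and DNA.

1. Use 10 probes within the cluster and 25 single-copy reference probes, so that no one binding site decides the count.
2. Run batches of 30–50 samples, each with reference DNAs of 2, 4, 6 and 8 copies.
3. Normalise the cluster signals to the reference probes and calibrate against the known DNAs.
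4. Cluster the results, using a likelihood threshold of 0.6, and report accepted calls as integers.

Single-marker quantitative PCR cannot replace this procedure, because it can also undercount. Where routine MLPA is impractical, the first thing to try is a combination of PRTs with non-overlapping primer sites, checked against MLPA before it is trusted.

A laboratory hoping to rely on some other single primer pair should retype about 50 confidently called samples by MLPA, including high counts. Known-copy references go into both assays, and mismatches are repeated. Persistently lower PRT calls demonstrate undercounting without revealing its cause, and call for multi-marker typing throughout. If none appear, as many as about 6% of calls could still be low, and the PRT is kept only if that is tolerable.

Unconfirmed calls are written in the form "3 detected, 4 not excluded" and are never raised without evidence. For the French survey, both the individual counts and the proportions should come from MLPA.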